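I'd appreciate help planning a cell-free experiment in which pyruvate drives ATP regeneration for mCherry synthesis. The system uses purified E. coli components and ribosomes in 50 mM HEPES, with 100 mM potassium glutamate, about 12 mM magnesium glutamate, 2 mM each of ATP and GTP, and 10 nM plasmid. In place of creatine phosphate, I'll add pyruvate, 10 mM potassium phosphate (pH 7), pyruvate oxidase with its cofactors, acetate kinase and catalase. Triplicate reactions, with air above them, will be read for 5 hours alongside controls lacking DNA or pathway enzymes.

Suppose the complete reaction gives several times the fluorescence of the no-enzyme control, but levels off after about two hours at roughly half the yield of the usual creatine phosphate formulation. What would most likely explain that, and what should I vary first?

The phosphate is a natural suspect because it binds magnesium, which translation depends on steeply. However, the binding is weak. At 10 mM it would hold roughly 1 to 2 mM magnesium, glutamate buffers that loss, and omitting creatine phosphate removes another magnesium binder. Your pathway also recycles phosphate, whereas creatine phosphate steadily releases it. I doubt it costs you half the yield.

Acidification is also unlikely to dominate. The overall cycle turns pyruvate into acetate, another singly charged anion, plus carbon dioxide, which partly escapes. With neutralized pyruvate, 50 mM HEPES should cope.

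Oxygen delivery has less margin. The liquid holds only about 0.2 mM oxygen, enough for about 0.4 mM ATP with catalase present, so nearly all regeneration depends on oxygen crossing the surface. Diffusion through a millimetre or two supports roughly a few millimolar ATP per hour, plausibly comparable to demand. Creatine phosphate has no such delivery limit.

The likeliest reading is that the pathway works but supplies ATP more slowly during the roughly two hours that purified translation systems ordinarily stay productive. The plateau alone does not show that fuel ran out. I would first vary liquid depth in identical wells, crossed with roughly 10, 25 and 50 mM pyruvate, comparing each with creatine phosphate at the same volume. Better relative yield in shallow reactions would implicate oxygen, while a gain with more pyruvate would implicate substrate supply. Keep phosphate at 10 mM, since the oxidase needs it, and fine-tune magnesium afterwards.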